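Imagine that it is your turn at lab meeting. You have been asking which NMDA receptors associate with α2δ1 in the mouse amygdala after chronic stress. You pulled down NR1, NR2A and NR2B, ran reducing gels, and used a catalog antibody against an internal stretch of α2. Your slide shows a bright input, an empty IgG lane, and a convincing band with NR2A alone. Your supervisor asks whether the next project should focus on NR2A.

Probe every pull-down for the α2 N terminus and for δ1 before you answer. Split each eluate, give each antibody its own blot, and put input and IgG lanes on all of them. Use a gradient gel and 0.2 µm PVDF so that you keep the little δ1 chain.

Why go to this trouble? Your internal antibody may see the α2δ1 that travels with NR2A and miss the α2δ1 that travels with the others. Even knockout validation only tells you that the band you see is authentic. And look at that empty NR1 lane. Assembled receptors contain NR1, so it should already bother you.

If both new probes repeatedly rise above IgG, that subunit is associated, however blank your original blot was. To say that you detect no association, you need good bait capture and negative results from every probe.

Now, the evidence here is narrow, and sugars hiding the epitope are only a hypothesis. You can test it by seeing whether PNGase F restores the missing signal relative to a mock digest, but you still need the separate antibodies.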